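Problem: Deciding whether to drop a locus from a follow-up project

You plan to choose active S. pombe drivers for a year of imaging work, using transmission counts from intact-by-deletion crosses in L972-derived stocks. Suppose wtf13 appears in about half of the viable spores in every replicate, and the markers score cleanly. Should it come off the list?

The usual response is to drop any gene that repeatedly segregates evenly, but replicates share their parents and any suppressor those parents carry. Some supposedly isogenic stocks contain wtf18-2, a spontaneous antidote-only allele. In both parents, it makes wtf13 look Mendelian.

Amplify wtf13 and its nearest antidote-only paralogs from the stocks you mated, using unique flanking primers. Sequence the complete genes and look for a wtf18 whose last exon matches the driver's. Delete wtf18-2 from each carrier, which returns transmission to nearly nine tenths. Keep wtf13 on the list, and choose your imaging strains from parents free of that allele.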